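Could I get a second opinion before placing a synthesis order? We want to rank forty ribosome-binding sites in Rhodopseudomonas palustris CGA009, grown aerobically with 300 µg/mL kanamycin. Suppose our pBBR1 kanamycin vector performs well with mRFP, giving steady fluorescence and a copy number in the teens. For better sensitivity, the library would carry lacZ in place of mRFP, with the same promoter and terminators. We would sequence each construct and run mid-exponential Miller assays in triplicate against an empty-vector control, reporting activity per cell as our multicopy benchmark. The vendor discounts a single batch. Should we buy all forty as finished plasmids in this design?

The mRFP result shows that this backbone replicates and the promoter works in CGA009. Does that carry over to lacZ? The coding sequence grows from about 0.7 to 3 kb, which pBBR1 can ordinarily accommodate, but the cell must now make a much larger protein, in amounts deliberately varied across the library. Background activity worries me little, given the empty-vector control, and pigment interference should be small in aerobic cultures.

After sequencing, each plasmid has to enter the host and persist through colony growth, preculture and the assay culture. At every stage, cells with fewer copies or a damaged insert could outgrow those bearing the full expression cost. Sequencing the supplied DNA would miss all of this. Would kanamycin prevent it? The dose sounds high, but R. palustris is naturally rather tolerant, and selection demands only enough resistance to grow. It does not hold copy number in the teens, and may let cells that recently lost the plasmid persist.

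The Miller assay then averages over whatever population remains. If strong binding sites drive the greatest plasmid depletion, the top of the ranking would be compressed or reordered. Triplicates could agree beautifully while sharing that bias. Even a uniform drop in copy number would undermine the multicopy benchmark, and the empty vector would reveal neither problem.

I think reduced or uneven plasmid maintenance with lacZ is a substantial risk, though I cannot establish it from the mRFP data, so I would not buy all forty yet. I would first order three lacZ constructs with predicted weak, medium and strong sites, and measure lacZ copies per chromosome by qPCR at the actual harvest point, alongside the mRFP plasmid's copy number. If all stay near that level, the remaining order can go ahead. If they fall or diverge, I would build the library with mRFP.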